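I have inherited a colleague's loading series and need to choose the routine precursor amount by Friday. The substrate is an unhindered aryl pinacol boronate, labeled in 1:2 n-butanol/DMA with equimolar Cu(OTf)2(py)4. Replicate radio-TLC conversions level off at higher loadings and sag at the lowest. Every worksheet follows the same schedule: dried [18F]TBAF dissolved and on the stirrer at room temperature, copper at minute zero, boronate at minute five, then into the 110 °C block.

My first question is whether that sag exaggerates the precursor requirement. It can when boronate is present before copper and fluoride have had time together. These worksheets, though, already give those two five minutes of stirring at room temperature. Addition order gives me no reason to repeat the series, and I can take the curve at face value. I will pick the smallest loading whose replicates all clear our conversion target, keep copper equimolar, and copy the same schedule into the routine procedure.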